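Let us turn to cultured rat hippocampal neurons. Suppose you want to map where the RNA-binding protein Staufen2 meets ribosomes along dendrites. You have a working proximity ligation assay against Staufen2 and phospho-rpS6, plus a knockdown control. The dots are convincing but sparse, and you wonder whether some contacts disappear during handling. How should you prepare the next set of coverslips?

Most people would reach for emetine, reasoning that an irreversible block must hold everything in place. But the drug holds the ribosome on its message. A regulator that needs ongoing translation may still leave. Emetine, or an hour of cycloheximide at 200 µg/ml, can cost you dots and induce eIF2α phosphorylation, a sign that initiation has stopped.

So begin gently. Give 100 µg/ml cycloheximide for 15 minutes at 37 °C and fix at once, with vehicle-treated neurons alongside. Subtract the knockdown count from both, then divide treated dots per cell by vehicle dots per cell. You want about one. Do not expect a bonus.

Blot sister cultures for phosphorylated and total eIF2α, and check Staufen2 and phosphorylated and total rpS6, since epitope supply affects counts. If the ratio drops or eIF2α phosphorylation climbs, use less drug, less time or fixation alone.

Why check so carefully? This guidance rests on one protein in HeLa cells, and the phosphorylation has not been shown to cause the loss. Your neurons have to pass the test themselves.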